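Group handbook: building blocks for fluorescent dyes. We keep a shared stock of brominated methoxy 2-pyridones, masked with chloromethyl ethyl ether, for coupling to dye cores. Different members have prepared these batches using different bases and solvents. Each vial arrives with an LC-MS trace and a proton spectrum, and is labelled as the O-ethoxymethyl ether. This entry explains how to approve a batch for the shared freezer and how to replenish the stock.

N- and O-ethoxymethyl isomers have identical masses and can both show a singlet around 5.7 ppm.

1. Record a carbon spectrum, because that methylene distinguishes them: about 91 ppm on oxygen, 71–78 ppm on nitrogen.
2. Check batches made with silver carbonate or low-polarity solvents first, since these conditions can unexpectedly favour nitrogen.
3. Store N-isomers separately, as their derivatives may fail in LDA-mediated ketone additions despite normal anion colour.
4. Replenish using DIPEA in DMF, which favours oxygen, and expect to separate off roughly a fifth as N-isomer.
5. Measure each new substrate's crude ratio, because the supporting evidence is narrow.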